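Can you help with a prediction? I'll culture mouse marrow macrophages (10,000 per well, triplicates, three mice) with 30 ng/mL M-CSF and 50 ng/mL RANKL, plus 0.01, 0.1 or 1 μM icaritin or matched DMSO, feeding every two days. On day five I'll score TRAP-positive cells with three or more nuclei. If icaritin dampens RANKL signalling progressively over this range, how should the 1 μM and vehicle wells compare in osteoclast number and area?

Imagine that the vehicle wells differentiate well, the treated wells have fewer osteoclasts, and yet attributing this to RANKL signalling proves wrong. The step your DMSO control couldn't see would be icaritin killing precursors or slowing their growth. Fusion depends on cell density, so losing a substantial share of the cells could reduce both number and area.

How likely is that here? Icaritin's cytotoxic and antiproliferative effects generally appear at several to tens of micromolar, whereas your highest dose is 1 μM and serum binding will lower the free concentration. Feeding replaces the drug along with the medium, and M-CSF supports survival throughout. Your macrophages would have to be unusually sensitive for cell loss to explain a marked reduction. Counting total nuclei in the same wells would document this cheaply, but I wouldn't expect it to change the reading.

The other way to be misled is through the count itself. If vehicle cells fuse into a few enormous osteoclasts, partial inhibition can leave more, smaller objects that still have three nuclei. That requires the controls to have reached near-confluent fusion or begun dying. Day five is a normal endpoint for these cytokine doses and this seeding density, assuming 96-well plates, so a reversal is unlikely, and your area measurement would help expose it.

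If icaritin dampens RANKL signalling as you propose, the 1 μM wells should have fewer TRAP-positive multinucleated cells and less total osteoclast area than vehicle. The remaining osteoclasts should be smaller, with fewer nuclei, and more cells should stay mononuclear. Area will probably fall proportionally more than number, because it reflects both fewer cells and less fusion. The 0.1 μM wells should be intermediate and the 0.01 μM wells closest to vehicle, with the size of the reduction depending on how strongly signalling is inhibited.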